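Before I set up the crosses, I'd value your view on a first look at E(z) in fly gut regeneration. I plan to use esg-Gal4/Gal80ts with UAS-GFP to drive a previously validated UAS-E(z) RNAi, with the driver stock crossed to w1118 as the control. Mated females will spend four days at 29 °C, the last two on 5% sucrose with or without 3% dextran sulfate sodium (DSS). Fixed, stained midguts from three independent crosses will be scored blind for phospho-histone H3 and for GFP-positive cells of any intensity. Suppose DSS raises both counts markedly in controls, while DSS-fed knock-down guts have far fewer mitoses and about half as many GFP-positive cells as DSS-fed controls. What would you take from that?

At 29 °C, Gal80ts releases Gal4, switching on GFP and the hairpin in stem cells and enteroblasts, which normally become more numerous after DSS damage. The knock-down flies carry an extra UAS, so could sharing Gal4 just dim their GFP? Half the cells would have to become invisible, since you count any intensity, and that is implausible with one extra transgene and such a strong driver. Phospho-histone H3 staining doesn't depend on GFP either, and it falls too.

I'd take this as good first evidence that progenitors need E(z) for a normal proliferative response to DSS. Your sucrose groups will show whether the shortfall in progenitors also occurs without injury.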